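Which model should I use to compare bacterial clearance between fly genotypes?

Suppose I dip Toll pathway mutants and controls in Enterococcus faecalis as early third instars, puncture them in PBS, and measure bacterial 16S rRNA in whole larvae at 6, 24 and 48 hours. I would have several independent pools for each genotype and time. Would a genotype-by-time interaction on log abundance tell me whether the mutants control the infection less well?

That model is reasonable, provided the larvae have comparable wounds. Puncturing this stage in PBS can make gut and fat body burst out. Those animals must be discarded, which could leave your later pools short.

I would first try making the wound under mineral oil, an unproven but simple fix. Do the brief bacterial dip beforehand, at OD600 10 in PBS. Move the larvae into 50 µL of oil on parafilm stacked eight deep, and puncture one side of abdominal segment 7 or 8. Chill every group in oil on ice for ten minutes and return them to food. Sample wounded larvae only when intact and marked by a melanized clot.

Alongside unwounded and sterile-wound controls, include dipped, unwounded larvae at each time, because surface and swallowed bacteria also contribute 16S signal.

Before collecting data, alternate about 30 punctures per medium with the same hands, needle, site and chilling, and count extrusions and next-day clotted survivors. Improve your technique if both disappoint, and keep PBS if both succeed. If oil clearly preserves more larvae, generate your clearance curves with it.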